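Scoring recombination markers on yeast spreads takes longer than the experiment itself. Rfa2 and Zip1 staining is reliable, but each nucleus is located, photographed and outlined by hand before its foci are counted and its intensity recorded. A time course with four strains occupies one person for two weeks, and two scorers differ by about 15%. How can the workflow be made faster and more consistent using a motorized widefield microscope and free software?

Automate both acquisition and scoring, leaving people only to reject bad spreads.

1. Use Micro-Manager, if it supports your hardware, to scan DAPI at 20x, then revisit detected nuclei at 100x with autofocus and fixed, nonsaturating exposures. Tiling at 60x needs less scripting if spreads are dense.
2. Outline nuclei from DAPI in CellProfiler, switching to Cellpose if diffuse chromatin defeats thresholding.
3. Count Rfa2 foci with identical settings across strains, recording nuclear area and locally background-subtracted intensity too. Set thresholds using a spo11 control. If large Rfa2 clumps appear in DAPI-poor regions, keep those nuclei but mask and score the clumps separately, since they can form without resection and inflate intensity.
4. Classify Zip1 patterns in CellProfiler Analyst.
5. Validate against about 100 nuclei scored blind by both people, including crowded ones where foci merge.

Allow a week or two for setup. Review blinded outline montages each run, and track rejections by strain so that filters don't remove a phenotype.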